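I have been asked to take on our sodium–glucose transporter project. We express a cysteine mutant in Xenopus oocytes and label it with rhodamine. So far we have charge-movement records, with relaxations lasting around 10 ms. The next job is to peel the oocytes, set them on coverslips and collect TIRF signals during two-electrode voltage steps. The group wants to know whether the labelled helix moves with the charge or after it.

These signals will come from membrane pressed against glass, which charges through whatever saline remains underneath. With resistivity ρ, specific capacitance C, contact radius a and gap h, that takes roughly ρCa²/(6h). For a 200 µm radius, I get about 10 ms at 5 nm and 1 ms at 50 nm. I could easily mistake that lag for a late helix movement.

My instinct is albumin, but it adds only a few nanometres. I need a wet, conducting spacer within the 100 nm evanescent field. Polyethylenimine (PEI) of molecular weight about 750,000 provides one, despite its positive charge.

I will cover piranha-cleaned, rinsed glass with about 8.6 mg/mL PEI in pH 7.4 saline for 30 minutes, wash extensively with saline and lower the peeled oocyte into the filled chamber.

The cushion's thickness is unknown, so I will time underside charging with di-8-ANEPPS on coated and bare glass. I want about 2 ms or less, and will reduce the contact area if necessary. Any short delay also needs confirming by cut-open fluorimetry.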